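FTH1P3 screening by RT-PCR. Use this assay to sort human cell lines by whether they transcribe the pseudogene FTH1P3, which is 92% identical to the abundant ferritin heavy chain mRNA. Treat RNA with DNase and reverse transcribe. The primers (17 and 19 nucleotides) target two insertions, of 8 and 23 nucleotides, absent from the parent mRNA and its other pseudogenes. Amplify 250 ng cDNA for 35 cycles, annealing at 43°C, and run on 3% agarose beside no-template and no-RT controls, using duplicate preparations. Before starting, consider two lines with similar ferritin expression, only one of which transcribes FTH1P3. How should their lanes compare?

I picture a ferritin cDNA molecule, vastly outnumbering the pseudogene, cooling to 43°C in each cycle. Could it capture these primers? The temperature is permissive, but primers this short need fairly cool annealing anyway. The 92% identity also matters little, because they target the places where the sequences differ. A primer across the eight-base insertion loses nearly half its match and might bind fleetingly, while one within the 23-base insertion has no corresponding site.

Occasional extension from one primer gives only linear copying. For exponential amplification, both must misprime facing each other, and to fool me the product must also be about the right size. That seems unlikely even over 35 cycles, and the other pseudogenes lack the same sites.

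A surviving genomic FTH1P3 molecule would match perfectly in either line. However, it must first escape DNase, and would then also appear in the no-RT lane.

I therefore expect a band of the predicted size in both preparations from the transcribing line, and none at that position in the other line or the controls, despite similar ferritin expression. Faint primer-dimer may appear in any lane. The assay should sort the lines as intended, and sequencing one band would confirm its identity.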